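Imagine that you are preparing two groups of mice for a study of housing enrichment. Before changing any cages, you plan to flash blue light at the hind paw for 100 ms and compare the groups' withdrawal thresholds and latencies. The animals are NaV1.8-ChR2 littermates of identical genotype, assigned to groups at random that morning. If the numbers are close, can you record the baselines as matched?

Yes, you can. Think about when matching pulse responses mislead us. It happens when we compare different lines, such as nociceptor and all-afferent ChR2 mice, which separate sharply under slowly rising light. But look at who is in these groups. They are untreated littermates of one genotype, divided at random. Neither the afferents being activated nor their light sensitivity differs systematically between groups. So run the pulses as planned, compare threshold and typical latency with each mouse counted once, and enter those values as your matched baselines.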